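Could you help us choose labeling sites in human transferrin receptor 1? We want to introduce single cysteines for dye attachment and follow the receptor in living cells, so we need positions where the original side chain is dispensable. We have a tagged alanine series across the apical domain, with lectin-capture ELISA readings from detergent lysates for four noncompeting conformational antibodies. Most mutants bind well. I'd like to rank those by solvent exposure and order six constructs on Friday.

Your ranking depends on whether those positions tolerate change in a membrane, which the ELISA hasn't established. Mutants can bind well after extraction and lectin capture yet lose the whole antibody panel in cells. We don't know how widespread this is, so check your domain before ordering.

First, transfect your apparently successful alanine mutants alongside wild type and mock. Fix, permeabilize, and measure all four antibodies by flow cytometry. This is the step most likely to change your shortlist. Use nonsaturating antibody concentrations that put wild type above five times background, and confirm that your ELISA was also linear.

Next, express each reading as 100 × (mutant − mock)/(wild type − mock). Drop candidates with under about 40% tag expression. Treat binding below 50% for all four antibodies as possible global misfolding in either assay, and repeat borderline measurements.

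Then rank by exposure only the positions that retain binding in both formats. Keep discordant positions in reserve pending a surface delivery test.

Finally, verify the labeled cysteine constructs themselves, since tolerating alanine doesn't guarantee tolerating a dye.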